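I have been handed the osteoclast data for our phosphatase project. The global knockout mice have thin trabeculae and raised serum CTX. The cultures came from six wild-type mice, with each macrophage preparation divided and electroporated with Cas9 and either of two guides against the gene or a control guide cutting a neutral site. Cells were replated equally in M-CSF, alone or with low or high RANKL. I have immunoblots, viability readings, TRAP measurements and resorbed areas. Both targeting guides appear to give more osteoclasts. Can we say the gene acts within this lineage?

First I need to establish where these cells were when they lost the gene. Marrow taken from a body-wide knockout has lived among mutant stroma, cytokines and hormones. That can prime or enrich precursors, and could explain an entire increase in osteoclast formation even in defined medium.

Our donors were wild type, and each preparation was divided before editing. Edited and control cells therefore have the same past. The knockout mice supplied none of them, so I can go ahead with an ordinary paired analysis.

1. I will check the immunoblots for protein loss with both guides, and make sure viability is similar across conditions.
2. I will check that wells given only M-CSF contain essentially no osteoclasts.
3. I will average replicate wells within each mouse and condition for multinucleated TRAP-positive cells, secreted TRAP if available, and resorbed area. My sample size is six.
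4. For each mouse, I will subtract the control value from the value for each targeting guide. I will keep the RANKL doses separate, since the high dose may saturate the response.
5. I will report each mean difference with its 95% confidence interval. With six pairs, that is the mean plus or minus 2.57 times the standard deviation of the differences divided by the square root of six.
6. I will check that the two guides agree, which makes an off-target explanation unlikely, and see whether resorption follows the counts.

If the increase holds up, I will write that the phosphatase restrains osteoclast formation cell-intrinsically in culture. No extra experiment is needed for that sentence. How much of the animals' bone loss this explains is a separate question, which a lineage-restricted knockout could address later.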